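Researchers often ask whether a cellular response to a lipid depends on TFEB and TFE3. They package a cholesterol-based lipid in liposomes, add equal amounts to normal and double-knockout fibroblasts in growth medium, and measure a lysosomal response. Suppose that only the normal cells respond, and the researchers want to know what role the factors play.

1. Does equal dosing ensure equal delivery?

No. Without any starvation, these knockouts can collect less dextran and show no measurable cholesterol rise from liposomes, making them look resistant.

2. Can you assume that deficit?

No. Laboratories report mixed findings, so begin by measuring your cells' load: cholesterol per milligram of protein after washing, minus the vehicle value.

3. How should you set exposure?

Use a dose and time grid to find concentrations giving matching loads, then compare responses. Without overlapping loads, the downstream role remains unknown.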